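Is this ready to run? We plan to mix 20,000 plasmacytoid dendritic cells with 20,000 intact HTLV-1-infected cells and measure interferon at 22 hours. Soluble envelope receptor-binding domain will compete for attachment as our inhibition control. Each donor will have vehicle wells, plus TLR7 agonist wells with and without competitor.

You are asking a soluble competitor to act on matrix-bound virus, which is a reason to check its credentials. A matrix probably shelters its particles, and a long, repetitively charged competitor may stick it to the responding cell. That is the likely reason heparin increases contacts and interferon in these cultures while leaving transmission apparently unchanged.

Such bridging needs a chain that can grip both partners, however. Your competitor is a discrete protein domain that occupies receptors, and it reduces viral binding, interferon and transmission in this very kind of co-culture. You aren't borrowing its reputation from free virions.

Go ahead as written. Keep the input ratio constant, compare within donors, and expect less interferon with the receptor-binding domain than with vehicle.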